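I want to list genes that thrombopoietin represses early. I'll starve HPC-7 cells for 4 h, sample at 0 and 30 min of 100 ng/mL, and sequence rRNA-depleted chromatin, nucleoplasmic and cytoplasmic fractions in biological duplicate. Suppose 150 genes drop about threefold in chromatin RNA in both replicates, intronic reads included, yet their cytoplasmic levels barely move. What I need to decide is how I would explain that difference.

Consider what happens to one of these genes after thrombopoietin arrives. Signalling reaches the nucleus within minutes, and fewer polymerases begin transcribing. Those already under way finish at roughly 2–3 kb per minute, while introns are spliced out and degraded, so the chromatin RNA of a typical gene can fall well within 30 minutes. The cytoplasm, however, still holds messages made over the preceding hours. With a half-life of two to four hours, even an immediate threefold cut in synthesis would lower that pool by only roughly 5–10% at harvest.

Could carryover between fractions produce your pattern? Mature cytoplasmic RNA contaminating the chromatin would tend to mask a fall, and it carries few introns. Loss of nascent RNA during fractionation would have to remove two thirds of the signal from these particular genes, only after stimulation and in both replicates. That is unlikely when the other genes hold steady. Faster splicing could reduce intronic reads, but would not readily explain a threefold fall across the chromatin transcript, exons included.

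I would explain the difference as rapid transcriptional repression that has not yet worked through to the longer-lived cytoplasmic mRNA pool. You do not need to invoke compensatory stabilisation or altered export. List the 150 genes as transcriptionally repressed at 30 minutes, based on the chromatin fraction. If repression persists, their cytoplasmic levels should fall over the following hours, with the shortest-lived messages going first.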